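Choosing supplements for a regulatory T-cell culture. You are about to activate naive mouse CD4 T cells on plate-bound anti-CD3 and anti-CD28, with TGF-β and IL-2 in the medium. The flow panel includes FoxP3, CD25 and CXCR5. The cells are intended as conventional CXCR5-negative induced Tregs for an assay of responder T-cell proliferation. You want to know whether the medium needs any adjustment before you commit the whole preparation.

No adjustment is needed. IL-2 becomes a problem when naive cells are meant to become CXCR5+FoxP3+ Tfr-like cells, because adding it suppresses CXCR5. That goal calls for 5 ng/mL TGF-β with anti-IFN-γ and anti-IL-4 from activation, and no other cytokine.

Your assay calls for CXCR5-negative Tregs, so both effects of IL-2 help you. It enhances FoxP3 and keeps down a marker you do not want. Withholding it would invite a substantial CXCR5+ population into the culture.

Seed the cells onto the coated plate with TGF-β and IL-2 at your established doses. Keep IL-6 and IL-21 out, as together they remove nearly all FoxP3 from these cultures. At your normal harvest, stain for surface markers and intracellular FoxP3, using a well without TGF-β to help place the FoxP3 gate. A largely FoxP3+ population with little CXCR5 is the intended product. The proliferation assay will then measure how well it suppresses.

Go ahead with TGF-β plus IL-2 for the whole preparation.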